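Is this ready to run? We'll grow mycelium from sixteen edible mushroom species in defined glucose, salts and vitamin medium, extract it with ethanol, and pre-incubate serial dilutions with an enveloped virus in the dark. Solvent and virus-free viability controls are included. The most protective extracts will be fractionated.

Picking crude extracts by raw activity can mislead when they share a trace substance strong enough to produce the whole signal. With leaves, pheophorbide A can do this even in dark incubations. Findings differ among labs, so if you ever screen green tissue, check by measuring it and favouring extracts that outperform the pure pigment's curve.

But that compound comes from chlorophyll. Fungi make none, and your defined medium supplies none, so it has no source in these samples.

Your plan is ready. Run the dilutions with the controls you've listed, and fractionate the extracts that give strong, dose-dependent protection at the lowest non-toxic doses.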